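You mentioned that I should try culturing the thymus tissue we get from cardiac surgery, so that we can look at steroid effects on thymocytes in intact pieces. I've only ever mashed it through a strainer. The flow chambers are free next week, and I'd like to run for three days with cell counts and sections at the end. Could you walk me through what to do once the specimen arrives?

I'd cut it into thin pieces and get them perfusing the same day. Collect it in cold medium, and handle it as unscreened human tissue.

- Trim off capsule, fat and cauterized areas. Cut pieces about 2 mm across and no more than 1 mm thick, including cortex and medulla. If you have a vibratome, 400 to 500 µm slices from agarose-embedded tissue are more uniform.
- Rinse gently, blot and weigh. Keep some for day 0 counts and histology.
- Embed each chamber's pieces in about 300 µL of 0.5% agarose at 40°C and let it set. Skip collagen sponges, which let lymphocytes wash out and give poorer viability. Agarose suits tonsil and lymph node but is less certain for thymus, so check retention and viability in your vehicle controls.
- Use RPMI with 10% charcoal-stripped serum, glutamine and antibiotics, at 37°C in 5% CO2. Start at your chambers' usual low flow, or around 5 to 10 µL/min.
- After a few hours' settling, add vehicle or dexamethasone at 10, 100 and 1,000 nM, with separate circuits and four to six pieces each.
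- At 72 hours, fix one or two per condition for H&E and cleaved caspase-3. Mash the others individually and stain for viability, CD3, CD4 and CD8, with counting beads.

Report live cells per starting milligram, and count the effluent too, since thymocytes leak out. Expect double positives to fall most, with some loss even in controls. Add a 24 hour sample if you can, because apoptosis peaks early.

Put a few spare pieces on membrane inserts at the air-liquid interface, an established method that covers you if a pump fails.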